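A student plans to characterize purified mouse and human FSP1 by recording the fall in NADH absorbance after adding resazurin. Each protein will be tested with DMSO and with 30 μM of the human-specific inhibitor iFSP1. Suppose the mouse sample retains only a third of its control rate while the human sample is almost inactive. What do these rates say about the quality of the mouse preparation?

A hasty reading would condemn a mouse preparation that is behaving normally. In this assay iFSP1 inhibits both purified enzymes, with IC50 values near 13 μM for mouse and 0.3 μM for human.

Absorbance at 340 nm tracks NADH, so its initial slope gives the reaction rate. Dividing by the DMSO slope gives the fraction of activity remaining, f. For a curve running from full activity to zero, with inhibitor concentration I and Hill slope h,

f = 1 / [1 + (I/IC50)^h].

Taking h = 1 for illustration, 30 μM gives 1/(1 + 30/13), or about 0.3, for mouse and almost zero for human. Selectivity therefore shifts the curve along the dose axis, and a high dose suppresses both enzymes.

The expected f depends on IC50 and h under the student's conditions, so those must be measured. Titrate verified enzyme from each species, normalize to DMSO, and fit against log dose across three independent runs. Assay the preparation at the mouse reference's concentration, expect it to fall on that curve, and retain it when it does.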